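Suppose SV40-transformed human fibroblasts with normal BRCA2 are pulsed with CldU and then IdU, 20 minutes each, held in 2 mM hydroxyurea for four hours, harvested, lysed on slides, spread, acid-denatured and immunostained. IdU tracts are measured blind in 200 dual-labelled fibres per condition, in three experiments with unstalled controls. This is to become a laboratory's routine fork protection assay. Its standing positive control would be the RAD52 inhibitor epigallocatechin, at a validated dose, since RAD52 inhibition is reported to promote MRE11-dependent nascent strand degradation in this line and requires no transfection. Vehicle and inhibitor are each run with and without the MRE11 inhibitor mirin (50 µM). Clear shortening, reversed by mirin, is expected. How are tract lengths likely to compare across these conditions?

For your expected pattern to appear, vehicle-treated forks must be reasonably stable, the inhibitor must act, and the resulting degradation must remove enough label to shorten a fibre. Normal BRCA2 supports the first condition, and your unstalled controls will check it. The validated dose supports the second. The third rests on the phrase "nascent strand degradation", which can describe quite different amounts of DNA loss.

A 20-minute pulse at 1 to 1.5 kb per minute labels about 20 to 30 kb. Clear shortening therefore needs several kilobases removed from a large share of forks. Resection of a few hundred bases, or gap widening behind the fork, could give a strong MRE11-dependent single-stranded DNA signal while barely changing that length.

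It also matters which strands are lost. In spreads, sister chromatids generally stay together, and acid denaturation reveals label in either one. If one nascent strand is resected while the other survives, the tract can still look full length. Shortening needs extensive loss of both, which nothing you describe establishes.

Could RAD52 inhibition produce that anyway? It could give MRE11 more reversed forks to attack, so some shortening is possible. However, your cells retain BRCA2 to stabilise RAD51 on those forks, which should restrain extensive resection. Blinding and replication will measure a small effect fairly, but cannot make it a dependable positive control.

I would therefore expect broadly similar IdU lengths with vehicle and epigallocatechin, with modest shortening at most and little for mirin to restore. Such a result could not tell you whether the assay was working. Use BRCA2 depletion, with and without mirin, as the positive control when establishing the assay, and adopt epigallocatechin only if it gives reproducible, mirin-sensitive shortening alongside it.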